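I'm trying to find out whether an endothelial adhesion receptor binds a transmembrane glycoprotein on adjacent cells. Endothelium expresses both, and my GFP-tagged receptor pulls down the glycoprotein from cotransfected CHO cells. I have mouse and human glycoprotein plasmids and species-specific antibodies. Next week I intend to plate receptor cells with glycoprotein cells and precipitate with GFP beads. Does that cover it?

You need another mix, in which the receptor cells also express the glycoprotein. The receptor may require it in the same membrane before capturing a neighbour's copy. If so, your planned experiment would stay blank despite repetition or crosslinking.

Check your CHO cells for endogenous glycoprotein, then prepare these co-cultures with comparable receptor and human glycoprotein levels:

1. Mix receptor-only cells with human-glycoprotein cells.
2. Mix receptor-plus-mouse-glycoprotein cells with human-glycoprotein cells.
3. Repeat mix 2 without receptor.
4. Repeat mix 2 with empty-vector neighbours.

Combine populations about 24 hours after transfection and culture for 48 hours. Also grow and lyse the mix 2 populations separately, then pool their lysates.

Precipitate GFP and blot inputs and precipitates for all three proteins. Score human glycoprotein divided by recovered receptor, because only the human version must come from neighbours. It must exceed mix 4 and the pooled lysates, with mix 3 clean.

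Signal only in mix 2 supports an intercellular complex needing glycoprotein beside the receptor, without proving direct binding. Evidence for such dependence is sparse, so keep mix 1 for comparison.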